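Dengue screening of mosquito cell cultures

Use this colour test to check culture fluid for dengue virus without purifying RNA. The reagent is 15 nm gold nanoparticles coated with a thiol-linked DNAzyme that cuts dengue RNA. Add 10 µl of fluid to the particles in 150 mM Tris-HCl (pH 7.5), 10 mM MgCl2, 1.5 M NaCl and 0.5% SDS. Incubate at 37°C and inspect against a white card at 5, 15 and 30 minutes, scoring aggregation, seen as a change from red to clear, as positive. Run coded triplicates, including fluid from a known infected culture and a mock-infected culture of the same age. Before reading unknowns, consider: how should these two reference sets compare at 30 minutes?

Let's imagine we misclassified a flask although both references looked right, and work backwards. Could SDS have aggregated the particles? It is anionic, like their DNA coat, and generally helps keep them dispersed. High salt and magnesium can precipitate it on cooling, so we keep the tubes warm. More importantly, the mock contains the same detergent, salts and similarly aged medium. Any effect large enough to clear the colour would show there, so SDS is an unlikely hidden culprit.

What the references cannot reveal is an unknown containing much less virus than our positive culture. Particles will greatly outnumber genomes, and cleavage doesn't itself strip their coat, so we can't assume a small amount of RNA will produce visible aggregation. That is a credible cause of false negatives in early infections, and it makes the infected reference an essential check that the reagent responds at all.

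With a working reagent, we should see the infected triplicates fade from red towards clear by 30 minutes while the mock triplicates stay red. We read unknowns only if that contrast appears. If both sets stay red or both clear, the run is invalid, and any important negative still needs PCR.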